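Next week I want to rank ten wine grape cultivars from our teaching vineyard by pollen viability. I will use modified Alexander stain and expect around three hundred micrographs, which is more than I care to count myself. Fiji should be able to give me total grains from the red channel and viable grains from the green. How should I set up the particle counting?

Most people would start with one minimum area, small enough for aborted grains. But grape preparations can contain little fuchsin-stained blobs that register only in green, and each one counted inflates viability. So I need two minima. After measuring grains and blobs, I'll keep red low enough for aborted grains and put green just under my smallest viable grain. For every cultivar, I'll compare shared and raised settings against hand counts, including the blobbiest images, and look at what vanishes. If agreement improves and no viable grains go, the raised setting stays.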